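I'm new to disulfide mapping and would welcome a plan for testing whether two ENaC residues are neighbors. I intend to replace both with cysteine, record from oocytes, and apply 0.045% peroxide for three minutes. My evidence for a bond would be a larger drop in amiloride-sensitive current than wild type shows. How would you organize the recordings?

Build them around both single mutants. Even one introduced cysteine can increase ENaC's peroxide inhibition in oocytes, with no reversal by DTT, so your larger drop would not establish a bond.

Give wild type, both singles and the double your peroxide treatment, a one-minute wash and two minutes of fresh 10 mM DTT. Should either single show excess loss that persists, restart all four in new oocytes, beginning with 1 µM copper sulfate for 40 seconds. Conclude linking when inhibition requires both cysteines, withstands washing and reverses after one minute of DTT.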